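Two cysteines buried in a folded protein can remain mostly unbonded after days in hydrogen peroxide, although the same oxidant readily joins exposed pairs. The fold probably shuts it out. Waiting achieves little, and biochemists turn to a copper catalyst instead.

Coarse cellulose presents a related difficulty. An hour in strong acid prepares fine powders for sugar analysis, but leaves some clumped grades partly undissolved, probably because acid enters them slowly. Their glucose reads low unless they are milled and swollen for longer. Both treatments seem to fail at delivery, with nothing wrong in their chemistry.

**Exercise**

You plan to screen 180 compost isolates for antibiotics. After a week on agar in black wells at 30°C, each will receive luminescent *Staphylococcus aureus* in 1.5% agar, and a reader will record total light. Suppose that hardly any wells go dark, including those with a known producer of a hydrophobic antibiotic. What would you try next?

**Solution**

The active substance has to cross a solid to do its work, and whatever lies beyond its reach will appear unaffected. The antibiotic is our peroxide or acid, the overlay our protein fold or clump, and the outermost reporter cells our unreacted material. They can persist as a luminous ring, apparently because hydrophobic antibiotics diffuse badly in agar. The reader adds that ring into its total, and you would discard real producers. Imaging the plate should reveal whether rings are present.

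Unlike the chemists, you supplied the obstacle yourself, so repeat the screen with the reporter in broth. Grow it to an OD600 of 0.4, adjust to 5 × 10^7 CFU/mL, dilute 1:100 in nutrient broth, and add 100 µL per well. Read after 24 and 48 hours. Don't rescue hits by relaxing the cutoff, since mere competitors also reduce light. Require a signal no higher than the mean of reporter-free blanks plus four standard deviations, and check that your known producer now meets it.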